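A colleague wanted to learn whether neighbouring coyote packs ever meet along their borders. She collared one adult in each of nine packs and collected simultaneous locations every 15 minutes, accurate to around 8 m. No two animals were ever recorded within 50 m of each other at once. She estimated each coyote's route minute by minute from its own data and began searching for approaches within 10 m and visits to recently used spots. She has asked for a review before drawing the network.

Her approach suits these data. Fitting animals one at a time causes trouble when constant companions have many recorded contacts that small shifts in their tracks can erase. Here there is one collar per pack and no recorded direct contact at all. Direct rates cannot drop below zero, and finding brief meetings between rare associates is what interpolation does best. She should finish as planned.

She should keep the individual continuous-time models and their common minute grid, noting how far the fits lie from the fixes relative to 10 m. This helps indicate how literally to take any single approach.

Next she should calculate w = f(distance) × g(lag), setting f to one inside 10 m and to zero outside. Meetings use only simultaneous positions. For later visits, she can use g = exp(−lag/T), taking T as the average lifetime of a scent mark. Who came first matters, so each direction gets its own weight.

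Before stating daily rates, she should merge close minutes into the original 15-minute intervals, counting each interval once. Otherwise the finer clock alone inflates the totals. She can then list the pairs gained over the raw network, summarise changes in indirect weights, and map where the links occur. All of these are between packs, so she has no within-pack comparison to make and no reason to model companions jointly.

The remaining question is whether the predicted meetings happened. She should rerun with 5 and 15 m limits and alternative model fits, and say which links persist. Thinning finer or simulated tracks to her schedule will show how often meetings are missed or invented, since the tolerable gap between fixes depends on the species. With that uncertainty stated, she can draw the network from her estimated routes.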